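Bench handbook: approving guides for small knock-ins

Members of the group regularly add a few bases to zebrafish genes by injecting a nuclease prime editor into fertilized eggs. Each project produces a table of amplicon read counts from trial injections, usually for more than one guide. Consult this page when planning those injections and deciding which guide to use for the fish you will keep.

1. Include a pegRNA with about 13 nt of homology, because it usually produces several times more exact insertions than an armless springRNA.
2. Expect no extra yield from an abasic spacer. It limits scaffold copying, but the accompanying gain in correct alleles in human cells has not been detected in embryos.
3. Rank guides by exact reads over total reads. Leaving out unedited reads rewards guides that merely make fewer faulty edits.
4. Verify the ranking in about ten individual embryos per guide, since this advice rests on few loci.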